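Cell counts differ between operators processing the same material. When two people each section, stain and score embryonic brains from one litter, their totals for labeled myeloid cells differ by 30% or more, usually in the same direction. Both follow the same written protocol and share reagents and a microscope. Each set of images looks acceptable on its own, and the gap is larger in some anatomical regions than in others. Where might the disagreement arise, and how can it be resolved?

My best bet is scoring, since a consistent, region-dependent gap often reflects different counting habits. Have both people count the same coded images from both sets of slides. If the gap follows the scorer, it is scoring, and if it follows the slides, it arose earlier.

- Scorers may treat dim cells, fragments and anatomical borders differently. Agree on example images, count only labeled cells with a nucleus, and score meninges, choroid plexus and ventricles separately from parenchyma.
- Handling can remove loosely attached cells. Suspect this if the gap is largest at meningeal or ventricular surfaces. Image before and after washing, and standardize dissection, slide drying and wash force. In embryonic mice, even slide-mounted cryosections lose macrophages from the ventricular surface. If you need those counts, pilot 500 µm vibratome slices, each re-embedded in agarose before staining to hold the cells in place.
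- Sampling may differ in level, angle or thickness, which matters because embryonic myeloid cells cluster. Use matched landmarks and a fixed section interval, and report densities.
- Staining or acquisition may hide dim cells. Match actual fixation times and use saved microscope settings.

If the gap follows the slides, have one person cut a brain and give alternate sections to each to stain, which separates staining from dissection and cutting. Watching each other work often reveals the unwritten difference.

Aim for agreement within about 10% on fresh material. Until then, use one blinded scorer and balance experimental groups across operators, so that operator differences cannot masquerade as biology.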